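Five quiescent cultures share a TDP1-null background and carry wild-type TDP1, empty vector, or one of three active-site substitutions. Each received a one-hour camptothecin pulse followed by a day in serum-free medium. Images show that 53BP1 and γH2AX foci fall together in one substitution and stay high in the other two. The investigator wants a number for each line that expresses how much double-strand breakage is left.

The comparison crosses genotypes, yet both readouts depend on each genotype's ability to mark a break. Write the excess foci count as F(t) = p(t) × B(t), where B is the excess number of breaks and p is the number of visible foci per break.

Ordering lines by F is guaranteed to order them by B only when p is comparable. A fall in F could reflect either repair or falling p. The second marker cannot separate these, because it shares the pathway, and no general correction for p exists.

We therefore need a measurement without p. Neutral comet tails arise from the migration of broken DNA, so below saturation the mean tail moment M rises with breakage. Removing background gives

E(t) = M(treated, t) − M(vehicle, t).

Measure this in all five lines, especially the one whose foci fell, at washout and 24 hours in at least three independent experiments. Rank by E(24), tying indistinguishable lines, and report E(24)/E(0) as the fraction remaining. Comets have a detection floor, so an E(24) near zero cannot prove complete repair.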